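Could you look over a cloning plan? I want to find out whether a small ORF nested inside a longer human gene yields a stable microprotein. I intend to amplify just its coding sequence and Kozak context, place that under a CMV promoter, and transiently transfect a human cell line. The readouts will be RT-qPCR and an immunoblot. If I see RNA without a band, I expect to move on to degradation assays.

A small ORF can give a blank blot simply because it was cloned without its upstream sequence. Human SEP53BP1 does this in plasmid-transfected HEK293T cells: the minimal clone makes ample RNA and no detectable protein, while adding the native leader gives a band despite its upstream AUGs. The full leader with those AUGs mutated does best. That benefit is unproven for other ORFs, but it is where I would start.

1. Clone your ORF with its entire native leader, changing each upstream AUG to GCG. Avoid trimming it or substituting filler, since both lose yield for SEP53BP1.

2. Make your minimal construct too, with exactly the same 3′ end.

3. Transfect both beside empty vector, and measure RNA and protein. Use your intended cells, because the SEP53BP1 leader's advantage reverses in extract.

4. Verify any band by mutating the microprotein's start codon.

If the minimal clone expresses well, keep it. If only the leader version does, adopt that one. Hold the degradation assays until you have blotted the construct with the AUG-free leader.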